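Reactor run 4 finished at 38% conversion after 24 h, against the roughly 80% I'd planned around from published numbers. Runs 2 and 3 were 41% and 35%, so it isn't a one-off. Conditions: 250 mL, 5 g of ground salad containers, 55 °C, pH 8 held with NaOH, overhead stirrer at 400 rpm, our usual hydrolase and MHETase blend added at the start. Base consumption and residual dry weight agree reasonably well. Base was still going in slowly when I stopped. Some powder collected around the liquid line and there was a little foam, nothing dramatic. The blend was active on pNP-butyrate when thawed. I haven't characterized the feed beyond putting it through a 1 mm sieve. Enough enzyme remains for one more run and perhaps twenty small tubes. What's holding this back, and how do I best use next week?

Most likely the feed is too coarse to finish in 24 hours at 55 °C. Published figures near 80% usually come from fine amorphous powder, often at 65 to 72 °C, so check your source's conditions and enzyme dose. Salad containers are usually fairly amorphous, but stretched regions and hot grinding can add resistant crystalline material. My second suspect is enzyme dying from heat or at the air interface, since pNP-butyrate at thawing says nothing about survival. Third is too low a dose. Your two measurements agree, so I'd trust the conversion.

Save the reactor until the tubes are done. On Monday, request DSC on the feed and residue, and replot your base curves. A steady, shallow slope suggests limited surface or dose, while a strong slowdown suggests enzyme loss or exhaustion of the easy material. Crystallinity above roughly 20% would be a real handicap.

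Use 5 mg of PET in 1 mL of 200 mM phosphate, pH 8, at 55 °C and your usual enzyme per gram. In duplicate, run current feed, feed cryoground below 250 µm, known amorphous powder, washed run 4 residue, triple enzyme, enzyme preheated for 24 hours at 55 °C, a no-enzyme blank and, if your hydrolase tolerates it, 65 °C. That leaves four tubes spare. Measure soluble products at 6, 24 and 48 hours.

Free MHETase can also slow the first day's digestion before its removal of inhibitory MHET pays off. That may not hold for your pair or loading, so if you have unblended hydrolase, use the spares to check it against the blend at 20 g/L and equal hydrolase dose.

If regrinding helps, mill finer. If only the reference digests well and the residue resists fresh enzyme, melt the dried feed, quench it in ice water and regrind cold. If the residue digests readily and preheated enzyme does badly, split the dose between 0 and 10 hours or drop to 50 °C. If triple enzyme wins, load less PET. If ordinary tubes clearly beat the reactor, suspect stirring damage or product inhibition at the higher solids.

Run the winner on Thursday, stirring just fast enough to suspend the powder and rinsing down the ring, and continue until base uptake stops, even if that takes 72 hours. If nothing improves your feed, use purchased amorphous powder, provided it digested well in the tubes.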